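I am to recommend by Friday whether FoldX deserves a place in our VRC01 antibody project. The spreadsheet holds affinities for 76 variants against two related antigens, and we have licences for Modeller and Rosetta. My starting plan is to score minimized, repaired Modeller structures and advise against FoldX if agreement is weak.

Every structure would come from Modeller. For VRC01 variants on two related antigens, Rosetta models give FoldX roughly double the correlation with affinity, even after identical minimization and repair. My recommendation therefore needs both builders.

I'll model 60 wide-ranging variants both ways, prepare them alike, and average scores over 10 to 20 models each. Keeping the antigens apart, I'll correlate those averages with measured binding free energy and bootstrap over variants to bound the difference. If the gap is clear, I'll recommend builder and score together, once the other 16 variants confirm the choice.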